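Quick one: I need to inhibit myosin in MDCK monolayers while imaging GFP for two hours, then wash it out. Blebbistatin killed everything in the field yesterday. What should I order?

Order para-aminoblebbistatin. Blue light makes ordinary blebbistatin phototoxic, whereas this derivative is photostable, more soluble, essentially nonfluorescent and reversible.

1. Start at 25 to 50 µM, with a matched DMSO control. It is somewhat less potent, so you may need 100 µM.
2. Allow about 30 minutes for relaxation, and keep the 488 nm power low.
3. Wash three times with warm medium and allow 30 to 60 minutes for recovery.

Para-nitroblebbistatin also suits GFP imaging but is less soluble. Y-27632 at 10 to 20 µM is cheap and washes out well, though it inhibits ROCK and so affects more than myosin. Run the DMSO control through the full movie first to check that the illumination alone is harmless.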